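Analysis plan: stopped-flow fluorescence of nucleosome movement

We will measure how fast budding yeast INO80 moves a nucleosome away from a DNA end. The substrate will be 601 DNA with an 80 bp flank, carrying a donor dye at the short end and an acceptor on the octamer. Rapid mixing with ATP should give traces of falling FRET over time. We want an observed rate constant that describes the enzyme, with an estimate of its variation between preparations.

1. Build the labeled octamer from yeast H2A, H2B and H3. This choice outweighs anything in the fitting. With this flank, the customary Xenopus histones make yeast INO80 roughly fiftyfold slower at 10°C, and they also slow it at 30°C. A fast instrument will simply record that slow reaction precisely. Both the H2A–H2B dimer and H3 must be yeast, since each supplies a factor of about seven. Xenopus H4 is acceptable and keeps rates within a factor of two of fully yeast material.

2. Put the acceptor on one of these histones, and do not borrow a labeled Xenopus H2A or H3 from existing stocks. Assemble the nucleosomes and inspect them on a native gel for a single main species.

3. Load enzyme and nucleosomes into one syringe and ATP with magnesium into the other. Aim for 40 nM INO80, 10 nM nucleosomes and 1 mM ATP after mixing, which gives single-turnover conditions.

4. Hold the cell at 10°C. Sample densely at early times and continue until the signal levels off. For any runs at 30°C, expect nearly all the movement within seconds and shorten the acquisition accordingly.

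5. Record matching shots without ATP to reveal bleaching or drift. Run a completed reaction on a gel to confirm that the lost FRET corresponds to repositioned nucleosomes.

6. Fit each trace to F(t) = F_end + (F_start − F_end) × exp(−kt). If the residuals show a second phase, add a second exponential and report both rates with their amplitudes.

7. Repeat with independent preparations, holding buffer, temperature and ATP constant. Report the mean and spread of k on the yeast-histone substrate as the enzyme's rate, stating the source of each histone.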